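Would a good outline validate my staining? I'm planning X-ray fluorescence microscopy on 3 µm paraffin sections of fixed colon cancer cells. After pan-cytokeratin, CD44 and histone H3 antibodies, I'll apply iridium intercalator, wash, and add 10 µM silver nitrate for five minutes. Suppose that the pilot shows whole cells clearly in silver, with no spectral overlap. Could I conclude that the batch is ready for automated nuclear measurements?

Best answer: Your test asks whether the last stain reaches its target, but your measurements depend on what becomes of the earlier one. A stain can label its target nicely and also form deposits with another stain. Spectral separation doesn't help, because both substances really are in the deposit.

So your pilot could pass while the iridium image contains objects that aren't nuclei. You would approve the batch and then include those objects in your counts and size distributions.

That is a real hazard with this recipe. Silver nitrate applied after an iridium intercalator can produce flakes containing both metals at just 10 µM, while still outlining whole cells. Why is unknown, and further dilution isn't a proven remedy.

Stain the batch without silver. Follow ten minutes of intercalator with five minutes in Tris-buffered saline, a brief dip in doubly distilled water and overnight drying. For the outline, average the scaled pan-cytokeratin and CD44 channels, provided they stain well. Validate the nuclear image by overlaying it on histone H3 and correlating their per-cell means, which should track each other.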